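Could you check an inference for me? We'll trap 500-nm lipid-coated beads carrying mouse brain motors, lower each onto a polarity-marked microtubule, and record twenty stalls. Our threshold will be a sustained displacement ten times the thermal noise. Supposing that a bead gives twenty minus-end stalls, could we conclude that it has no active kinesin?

Brownian motion masquerading as stalls is the obvious concern, but your threshold excludes it.

However, all twenty observations descend from one setup, and repeats cannot expose uncertainty in something they all inherit. Evolutionary dating shows this: resampling one sequence alignment gives a narrow age interval, while reprocessing the sequences can move the date far outside it.

Your equivalent of the alignment is the bead's orientation, probably held by engaged motors and the coverslip. Kinesin elsewhere can go unseen, even on a fluid membrane, so you could wrongly declare it absent.

You could conclude only that dynein was engaged during that placement, which is one trial. To go further, raise the bead clear, let it tumble with the trap briefly off, and retest on the same microtubule. If beads carrying both pull plus-ward in a fifth of placements, require fourteen independent, minus-only placements to keep the risk of overlooking kinesin below 5%.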